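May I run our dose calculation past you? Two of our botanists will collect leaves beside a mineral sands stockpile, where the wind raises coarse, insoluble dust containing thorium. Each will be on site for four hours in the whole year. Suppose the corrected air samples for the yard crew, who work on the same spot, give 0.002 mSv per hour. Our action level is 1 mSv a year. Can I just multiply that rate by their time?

Group air records for coarse, insoluble thorium dust can give intakes several times lower than bioassay implies, though nobody has established which is right. A cross-check is worthwhile for people approaching several mSv a year, provided the signal should be detectable.

Your botanists have just four hours each, giving 0.008 mSv. Five times that is only 0.04 mSv, still far below your action level, so urine testing would change nothing. Use the crew's arithmetic mean as usual, multiply by the time, and enter 0.008 mSv as each botanist's inhalation dose.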